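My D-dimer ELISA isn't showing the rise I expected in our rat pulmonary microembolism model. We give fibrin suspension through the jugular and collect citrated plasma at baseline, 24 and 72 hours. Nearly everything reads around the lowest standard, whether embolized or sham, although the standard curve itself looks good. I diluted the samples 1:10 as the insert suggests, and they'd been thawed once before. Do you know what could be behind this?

My best bet is that you're sampling too late, with the 1:10 dilution hiding whatever remains. Rats lyse pulmonary fibrin quickly, so D-dimer can rise and fall well before 24 hours. One previous thaw is unlikely to matter.

- For timing, collect at baseline and about 1, 2 and 6 hours in a few animals, keeping 24 hours for comparison. Avoid drawing through the injection line, where residual fibrin could contaminate the sample.
- For dilution, rerun a few existing samples neat, 1:2 and 1:5. Spike a duplicate with standard, looking for roughly 80 to 120% recovery, since stronger plasma can interfere.
- The kit may not recognize your D-dimer. A good curve only shows that it detects its own calibrator. If you inject human or bovine fibrin, a rat-specific kit may miss its fragments, so match the assay to the fibrin's species.
- Your fibrin may not be crosslinked. D-dimer requires factor XIIIa activity, so purified fibrinogen clotted without calcium or enough factor XIII yields little. Include both, and confirm the gamma-gamma dimer band on a reducing gel.

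The quickest way to separate these is one plate containing the dilution series and two positive controls. Clot rat plasma with calcium and thrombin for an hour at 37 °C, then lyse it with tPA. Alongside it, digest some of your suspension with plasmin. Run both supernatants at several dilutions.

If both read strongly, pursue timing and dilution. If only the rat clot does, suspect your fibrin's species or crosslinking. If neither does despite visible lysis, change kits.

Should early samples still be flat with a working assay, the embolic load may be too small to register in plasma. Check lungs collected within an hour of injection, and consider measuring retained fluorescent fibrin in lung homogenate as your readout instead.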